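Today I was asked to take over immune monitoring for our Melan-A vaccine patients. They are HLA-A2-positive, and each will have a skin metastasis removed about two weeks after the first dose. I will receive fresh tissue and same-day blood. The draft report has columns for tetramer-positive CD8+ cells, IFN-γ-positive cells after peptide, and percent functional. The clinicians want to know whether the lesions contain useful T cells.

That last column worries me. Melan-A is a self antigen, and recently primed cells in a lesion might hold tetramer poorly while remaining responsive to plentiful peptide. Dividing by an incomplete count would flatter their function. I'm extrapolating from narrow mouse evidence, though, and long-exhausted cells in patients could tip things the other way.

I'll test it within each patient. Blood and lesion each get an unstimulated tetramer tube and a five-hour culture at 1 µg/mL peptide, with brefeldin A added at hour one. Using generous CD3 and CD8 gates and subtracting backgrounds, I'll replace that column with tetramer frequency over IFN-γ frequency. If it drops below one only in the lesion, I'll flag probable undercounting.

For usefulness, I'll look at cytokine brightness, TNF-α, and degranulation among IFN-γ producers. Spare cells go into tenfold dilutions, normalized to a saturating top dose, and surface TCR staining.

I can't perfuse or obtain spleen, so I'll note blood contamination and possible impairment of my blood reference. Mock-digested blood cells can check for enzyme damage. Neither assay gives a complete census.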